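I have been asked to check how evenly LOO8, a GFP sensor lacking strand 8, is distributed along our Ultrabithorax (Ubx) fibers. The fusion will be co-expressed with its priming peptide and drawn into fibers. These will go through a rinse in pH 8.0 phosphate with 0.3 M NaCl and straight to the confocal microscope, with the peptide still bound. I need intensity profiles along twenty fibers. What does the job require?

Most people would rinse, mount and image at fixed settings, and I think that is right. I do pause at the 0.3 M NaCl. When LOO8-Ubx fibers are stripped with acid and washed at 0.3–0.5 M, fresh peptide brings back no significant fluorescence. One plausible explanation is that the empty pocket gets stuck against Ubx. For that kind of experiment I would use 1.0–1.25 M NaCl in the strip and washes and include a no-peptide control.

My fibers, however, keep their priming peptide all the way to the microscope. They never meet acid, and nothing has to rebind. I am looking at fluorescence that is already there, so extra salt has no lost response to restore.

What I need is consistent imaging. I will avoid saturated pixels, keep laser exposure low, and use plain Ubx fibers to estimate background. I will also record diameter along each profile so that I don't mistake a thick stretch for a sensor-rich one. I am keeping the 0.3 M rinse and booking the confocal.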